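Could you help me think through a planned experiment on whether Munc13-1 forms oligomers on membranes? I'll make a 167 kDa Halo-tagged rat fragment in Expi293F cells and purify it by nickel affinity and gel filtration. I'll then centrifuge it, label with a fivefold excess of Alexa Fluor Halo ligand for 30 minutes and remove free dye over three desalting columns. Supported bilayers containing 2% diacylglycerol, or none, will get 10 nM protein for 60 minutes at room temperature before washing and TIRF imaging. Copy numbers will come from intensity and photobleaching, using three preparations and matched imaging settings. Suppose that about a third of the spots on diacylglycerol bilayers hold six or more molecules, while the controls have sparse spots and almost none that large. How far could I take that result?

The main alternative I'd consider is that the clusters already exist in the tube. Gel filtration and centrifugation should remove most aggregates, although both precede labelling, and desalting wouldn't remove new ones. To explain your result, though, a brief labelling with a water-soluble dye would have to generate substantial oligomers in all three preparations. Sticky aggregates should also land on the control bilayers, where you see almost none. Diacylglycerol could preferentially capture rare oligomers through multivalent binding, but that is a less likely source for a third of the spots. Counting the labelled stock diluted onto glass would test it cheaply.

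Heavier binding could also put unrelated molecules within one diffraction-limited spot. Provided your spots are well separated, chance overlap might give occasional pairs, but hardly ever six.

I'd take the result as good evidence that this fragment forms diacylglycerol-dependent clusters on supported bilayers, often containing six or more copies. Incomplete labelling makes those counts lower bounds, and bleaching steps become harder to resolve in larger clusters. You couldn't yet claim a defined hexamer, direct protein contacts or the same assembly at synapses. Interface mutants that still bind the membrane but fail to cluster would be the next step towards showing a specific oligomer.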